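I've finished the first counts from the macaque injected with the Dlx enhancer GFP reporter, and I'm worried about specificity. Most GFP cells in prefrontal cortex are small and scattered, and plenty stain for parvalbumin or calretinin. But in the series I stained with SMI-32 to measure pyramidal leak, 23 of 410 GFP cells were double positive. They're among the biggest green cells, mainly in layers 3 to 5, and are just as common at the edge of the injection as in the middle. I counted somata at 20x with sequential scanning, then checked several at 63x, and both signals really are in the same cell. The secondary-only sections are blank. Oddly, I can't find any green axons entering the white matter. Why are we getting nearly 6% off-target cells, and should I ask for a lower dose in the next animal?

I wouldn't lower the dose on this evidence, because most of those 23 cells are probably correctly targeted interneurons. SMI-32 is not exclusive to pyramidal cells and also labels some large multipolar neurons, likely including parvalbumin basket cells. That fits their size and their position in layers 3 to 5. Labeled pyramids should send green axons into the white matter, and dose-dependent leak should be worst at the injection center, yet you see neither.

The quickest check is to revisit all 23 with 63x stacks and judge their shape in the GFP channel. Basket cells are multipolar, with smooth or beaded dendrites, whereas pyramids have spiny dendrites and a dominant apical trunk heading toward the pia. Also stain a neighboring section for GFP and an independent principal-cell marker, such as neurogranin or CaMKIIα. Real pyramidal leak should reappear there, while multipolar shape with no overlap argues against it.

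Then stain a few spare sections for GFP, SMI-32 and parvalbumin, adding GABA or GAD67 if you have a fourth channel. With only three, I'd prioritize the GABAergic marker, since that is the specificity you're claiming. SMI-32 is mouse IgG1, so use other hosts or a different isotype with subclass-specific secondaries. Amplifying with chicken anti-GFP will reveal spines and thin axons, making the empty white matter more convincing. Somatic GAD67 can be weak, so score at a depth where neighboring interneurons stain well, and treat a negative alone as inconclusive. It's also worth looking well outside the injection, where cells positive for both SMI-32 and inhibitory markers would show that this population is normally present.

If staining leaves doubt, use RNAscope for GFP, GAD1 and SLC17A7. The fraction of GFP cells expressing SLC17A7 is a much better measure of excitatory leak, especially as SMI-32 also misses many pyramids. Until you've checked, describe the 5.6% as large SMI-32-positive neurons of undetermined type.

Only if you confirm more excitatory cells than your experiment can tolerate would I try a lower dose, say threefold lower at one site in the next animal, with the current dose at another for comparison.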